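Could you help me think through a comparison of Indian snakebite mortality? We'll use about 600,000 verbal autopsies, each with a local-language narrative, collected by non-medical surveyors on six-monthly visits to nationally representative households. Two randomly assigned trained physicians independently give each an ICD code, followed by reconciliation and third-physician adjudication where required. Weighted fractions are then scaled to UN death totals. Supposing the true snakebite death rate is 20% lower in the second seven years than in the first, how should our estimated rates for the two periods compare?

I'll start with how many snakebite deaths the sample would hold. At roughly 0.5% of Indian deaths, 600,000 records give about 3,000, or around 1,500 per period. Counting error on the ratio between periods is then about 4%, perhaps 5% with weighting and clustering. A 20% fall is about four times that, so I don't run short of cases.

Could misclassification flatten the decline? Missing a constant share of bites lowers both rates and leaves their ratio alone. False positives matter more, because they could put a floor under a rare cause. If a tenth of the first period's coded cases were a constant false background, the fall would read as 18%. To halve it, half would have to be false. That seems implausible for a memorable event described in the family's own language, usually within months, and read by two physicians. Unwitnessed night-time krait bites will sometimes be missed, but detection would have to improve by a quarter, say from 80% to 100%, to erase the decline. I see no reason for that under an unchanged procedure.

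I also wonder about the denominator, since snakebite's share of deaths depends on every other cause. If all-cause mortality fell by 10% while snakebite mortality fell by 20%, that share would fall by only about 11%. Scaling to each period's UN total and dividing by its population restores the full decline, since 0.89 times 0.90 is 0.80. An error of a few percent in the UN trend would move the answer by only a few points.

So I expect your second-period rate to be about 20% lower than the first, a ratio near 0.80, with a rough 95% sampling range of 0.73 to 0.88. Use period-specific death totals and populations, and the same age standard if the rates are standardized. Both absolute rates may run somewhat low, but the comparison should hold.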